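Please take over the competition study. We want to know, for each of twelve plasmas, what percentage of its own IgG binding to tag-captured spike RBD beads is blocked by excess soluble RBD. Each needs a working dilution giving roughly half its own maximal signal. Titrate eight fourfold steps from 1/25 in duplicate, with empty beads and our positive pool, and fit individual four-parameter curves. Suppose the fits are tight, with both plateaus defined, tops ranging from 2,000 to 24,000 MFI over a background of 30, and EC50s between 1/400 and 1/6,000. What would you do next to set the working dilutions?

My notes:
Eight fourfold steps take me from 1/25 to about 1/410,000. The weakest EC50 lands on the third point and the strongest near the fifth, so every midpoint has measurements on both sides. With tight fits and both plateaus defined, I would be interpolating, and a finer titration would barely move the answers.

The twelvefold spread in tops deserves some thought, since all the plasmas meet the same beads. Some may cover fewer epitopes, lose more weakly bound IgG in the washes, or carry IgM and IgA that occupy RBD without being detected. That would matter if I were comparing amounts of antibody. Here, though, each plasma is its own denominator, and the question concerns the IgG that does bind. A common MFI target would put the samples at quite different positions on their curves.

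Does the dimmest leave enough room to measure blocking? Its midpoint is about 1,015 MFI, or 985 above background. Even 90% inhibition leaves roughly 130, four times background. IgG sticking to the bead or capture reagent could appear unblockable, but the empty beads already cover that, and nothing described suggests it is substantial. Nor should competitor run short, because at 1/400 or beyond there is little specific antibody in the well to absorb it.

The soluble RBD does have somewhere else to go. If it carries the capture tag, it could settle on vacant sites and bring its bound IgG back onto the beads, making inhibition look smaller. That bears on which competitor I take from the freezer, so I will use one lacking that tag, but it does not alter the dilutions.

I am confident these curves are enough. I will set each plasma at its own fitted EC50, rounded to a convenient dilution and counted as the final dilution after adding competitor or matching buffer. Then I will go straight to the paired competition wells and calculate percentage blocked from background-subtracted signals.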